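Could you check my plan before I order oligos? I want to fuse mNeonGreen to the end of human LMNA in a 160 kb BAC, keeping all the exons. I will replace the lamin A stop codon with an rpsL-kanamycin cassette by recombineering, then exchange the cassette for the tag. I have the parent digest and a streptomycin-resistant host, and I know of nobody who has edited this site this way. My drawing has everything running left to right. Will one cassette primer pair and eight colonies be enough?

Your drawing commits the cassette to LMNA's direction. Although it has its own promoter and leaves later, the intermediate must survive in E. coli, and orientation can decide whether it does. At human transthyretin, the gene's direction fails and the reverse works. That is only one locus, so build both.

Call the 50 sense-strand bases before your stop codon U and the 50 after it D. Read the cassette from promoter to kanamycin end, and write primers 5′ to 3′.

For the reversed version, order U plus the reverse complement of the cassette's last 24 bases, and the reverse complement of D plus its first 24. Swap the cassette-binding segments for your original version.

Screen a 96-well plate by PCR at both junctions, with pairs suited to each orientation. Check positives on a pulsed-field digest, then retransform into fresh streptomycin-resistant cells, selecting for backbone and cassette. Keep whichever version retains its digest and streptomycin sensitivity after regrowth. The tag then goes in frame with LMNA, whichever version you keep.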